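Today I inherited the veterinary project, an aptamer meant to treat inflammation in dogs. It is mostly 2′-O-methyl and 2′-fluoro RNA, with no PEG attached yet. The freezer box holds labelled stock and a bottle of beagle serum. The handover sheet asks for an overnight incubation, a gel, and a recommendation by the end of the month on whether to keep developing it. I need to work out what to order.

What would that gel tell me? Survival reflects the serum as well as the molecule. Human sera can give half-lives more than ten times apart, enough to reverse a verdict. That evidence is sparse, and I do not know the spread in dogs, so I should check it myself.

I will order unpooled serum from at least three dogs, with no heat inactivation. I also need a yardstick that has succeeded clinically, so I will buy pegaptanib's oligonucleotide without PEG, matching end protection where possible. Its decay will identify my most active serum, which I will save in aliquots.

Both molecules will go into every serum under identical conditions at 37 °C. I will take a prequenched zero, then 5, 15 and 30 minutes, and 1, 2, 4, 8 and 24 hours. Fitting intact band fractions to exp(−kt) gives me half-lives of 0.693/k.

I will recommend continuing if ours keeps pace with the yardstick in the most active serum, lasts long enough elsewhere, and retains binding. Pegaptanib is a human eye drug, so beating it will not establish systemic suitability in dogs.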